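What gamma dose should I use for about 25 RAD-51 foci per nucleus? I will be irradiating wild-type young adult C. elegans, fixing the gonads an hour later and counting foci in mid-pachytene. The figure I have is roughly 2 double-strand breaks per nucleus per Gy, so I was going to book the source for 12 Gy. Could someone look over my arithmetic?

Best answer: You probably need about 30 Gy. At one hour, these nuclei gain only about 0.7 foci per Gy, roughly a third of what break yields predict. Work from focus counts instead:

Dose in Gy ≈ (target foci − 5) / 0.7

Including endogenous foci, expect about 12 at 10 Gy and 25 at 30 Gy. Don't extrapolate far, and remember that 60 Gy or more also shifts foci along chromosomes. Results are mixed between labs, so try 0, 10, 20, 30 and 45 Gy and interpolate from your own counts.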